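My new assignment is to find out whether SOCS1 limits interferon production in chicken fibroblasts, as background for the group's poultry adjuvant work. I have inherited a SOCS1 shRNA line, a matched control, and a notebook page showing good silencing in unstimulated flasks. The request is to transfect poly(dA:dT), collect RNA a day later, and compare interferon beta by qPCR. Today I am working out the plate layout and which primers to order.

I need SOCS1 primers on the harvest plate. That notebook page describes resting cells, whereas my conclusion depends on depletion during the response. Stimulation can return a silenced transcript partway or all the way to control levels within a day, so I could end up comparing two nearly equivalent cultures. A pilot in the control line would not protect me, because recovery can occur while controls stay unchanged.

My layout therefore has both lines, each with mock and DNA transfection. Every RNA sample gets assayed for SOCS1, interferon beta and a stable reference.

For analysis, I will take ΔCq as gene minus reference and work out the SOCS1 left under each treatment: R = 2^−(ΔCq_shRNA − ΔCq_control). A two-cycle gap would mean a quarter remains, and no gap would mean no knockdown. I will fit the hairpin-by-treatment interaction on ΔCq for each gene, then graph all groups relative to mock controls to see which line moved.

Should R head toward 1, I cannot read matching interferon levels as a negative. I would sample several doses and times for mRNA and protein, provided I can validate an antibody in chicken, and seek a window where depletion holds and induction is detectable but below its ceiling. Above all, I would make a CRISPR knockout so that the answer no longer rests on a hairpin. Overexpression gives me the reverse test, since more of a suppressor should mean less interferon.

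Any claim about STING will need cGAMP or a STING knockout. Chickens lack RIG-I, the usual alternative route for poly(dA:dT), but that alone does not identify the pathway.

If protein stays down throughout, I will look instead to saturation, bypass, redundancy or no real role. The evidence for rebound is slight and comes from mRNA in human cells, so I may see none. If I do see it, I still cannot tell feedback from weakened silencing or a transfection effect.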